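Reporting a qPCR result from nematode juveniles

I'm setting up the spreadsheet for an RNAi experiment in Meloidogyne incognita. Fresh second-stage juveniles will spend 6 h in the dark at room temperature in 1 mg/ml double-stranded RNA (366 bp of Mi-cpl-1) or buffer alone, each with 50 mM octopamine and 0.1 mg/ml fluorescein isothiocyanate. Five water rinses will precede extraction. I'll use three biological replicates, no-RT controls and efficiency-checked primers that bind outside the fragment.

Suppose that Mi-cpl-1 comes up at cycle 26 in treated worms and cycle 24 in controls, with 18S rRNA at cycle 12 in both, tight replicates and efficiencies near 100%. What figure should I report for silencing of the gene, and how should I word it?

I get a ΔCt of 14 in treated worms and 12 in controls, so ΔΔCt is 2 and relative expression is 0.25.

That calculation is easiest to interpret in uniform cultured cells that all receive the RNA and wash clean. Juveniles swallow variable amounts, and some double-stranded RNA will survive the rinses. Could that distort the measurement? The primers bind outside the fragment, so carried-over RNA should not be counted as transcript. Uneven uptake simply makes the result a population average.

The method also relies on a stable reference. A general decline in messenger RNA could escape notice with long-lived 18S, but it would have to be fourfold to explain this result. I think that unlikely after six hours with octopamine and fluorescein matched, although demonstrating sequence specificity would take an unrelated double-stranded RNA.

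I would report about 75% knockdown, worded as follows: "After 6 h of soaking in Mi-cpl-1 dsRNA, Mi-cpl-1 transcript abundance in pooled second-stage juveniles was approximately 75% lower than in controls soaked without dsRNA (relative expression 0.25, normalized to 18S rRNA; three biological replicates)."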